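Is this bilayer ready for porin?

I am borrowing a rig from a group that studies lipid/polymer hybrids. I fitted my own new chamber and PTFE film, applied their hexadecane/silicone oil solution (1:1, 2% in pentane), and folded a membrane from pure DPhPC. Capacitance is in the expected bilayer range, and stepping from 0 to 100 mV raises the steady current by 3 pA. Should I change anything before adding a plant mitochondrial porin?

No, you can add the porin. Silicone oil in the pretreatment is reported to cause leaks when DPhPC is blended with polybutadiene-b-poly(ethylene oxide), and those membranes call for hexadecane alone. Yours is pure DPhPC, which works with either solution, so the ordinary seal check is enough. Dividing 3 pA by 100 mV gives 0.03 nS, comfortably under the customary 0.1 nS guideline, and your capacitance argues against an oil plug. Keep the preparation as it is, save a stretch of baseline, and measure insertion steps from that level.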